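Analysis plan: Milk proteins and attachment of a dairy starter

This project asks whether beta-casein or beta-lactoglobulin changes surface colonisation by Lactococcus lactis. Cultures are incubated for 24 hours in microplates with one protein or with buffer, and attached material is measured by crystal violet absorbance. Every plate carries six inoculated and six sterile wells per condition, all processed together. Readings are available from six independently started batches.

The stain that an added protein retains in a sterile well is not necessarily the stain it contributes to a culture. Protein alone can even give a higher reading than protein and bacteria together. Deducting each protein's sterile reading could therefore make an inactive protein appear to block attachment. All cultures will instead share one blank, sterile medium with buffer.

1. Summarise. For each batch and protein, we will average the replicate wells to obtain Cp (culture with protein), Cb (culture with buffer), Sp (sterile with protein) and Sb (sterile with buffer). These means will be graphed before correction.

2. Confirm a usable signal. Inhibition will be assessed only if Cb is clearly greater than Sb.

3. Make the primary comparison. Blanked values will be Cp − Sb and Cb − Sb. Their difference, D = Cp − Cb, will be evaluated by a paired test across the six batches and given with a confidence interval.

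4. Tabulate interference. Each protein's I = Sp − Sb will be reported as a separate control result.

5. Examine additivity. An Sp clearly above Cp rules out Sp as the culture background. We will neither subtract it nor truncate negative values. The opposite ordering will not be taken as validation.

6. Show sensitivity to the blank. If a fraction f of the interference remains in cultures, the true effect is D − fI. We will present the range D − I to D, noting that it assumes f is between zero and one and excludes sampling error.

7. Interpret. A D close to zero will be reported as no detectable change in staining. A clear decrease cannot be attributed to additional dye binding. An increase smaller than I will remain unresolved until attached cells have been examined microscopically.

How often this problem affects different proteins, strains and plastics is unknown, so each milk protein will be judged on its own controls.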